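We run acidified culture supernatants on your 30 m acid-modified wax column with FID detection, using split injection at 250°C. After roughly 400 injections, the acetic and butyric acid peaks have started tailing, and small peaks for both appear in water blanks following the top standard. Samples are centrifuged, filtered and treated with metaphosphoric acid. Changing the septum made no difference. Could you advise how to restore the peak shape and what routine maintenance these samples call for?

The likeliest cause is salt and metaphosphoric acid residue in the inlet, which holds back acids and releases them into later injections. Fit a new deactivated liner with deactivated wool, replace the O-ring, and clean or replace the inlet seal.

If tailing remains, trim 30 to 50 cm from the inlet end, condition within the column's temperature limit and update retention times. If only carryover remains, clean or replace the syringe and check the split vent trap. Persistent tailing after a second trim usually means a new column.

Routinely, change the liner about every 100 injections, inject 0.5 µL or less to limit backflash, and rinse the syringe with water, then methanol. Precipitate samples cold before spinning, fit a deactivated guard column, and track a blank after each top standard.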